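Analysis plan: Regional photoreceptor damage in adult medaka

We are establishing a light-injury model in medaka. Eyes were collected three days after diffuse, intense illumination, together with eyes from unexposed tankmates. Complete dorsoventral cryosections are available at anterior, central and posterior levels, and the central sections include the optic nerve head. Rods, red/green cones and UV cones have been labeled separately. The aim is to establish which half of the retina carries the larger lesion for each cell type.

Halves will be defined at the midpoint of the retinal arc. In zebrafish, the nerve lies far enough ventrally that splitting there labels central damage dorsal and can reverse the rod comparison. Normalizing side lengths does not correct this. We will record the nerve's position in medaka without assuming that it is central or that the zebrafish damage pattern applies.

1. We will trace each section from the ventral to the dorsal margin to obtain its length, L.
2. We will record each subtype's ventral and dorsal lesion borders, a and b, along that trace. Rod lesions will require at least 50% less rhodopsin signal than matching control positions.
3. Ventral extent will be max(0, min(b, L/2) − a), and dorsal extent will be max(0, b − max(a, L/2)), each expressed as a percentage of L/2.
4. Halves will be compared within fish, by subtype and section level.
5. We will shift the midpoint by our tracing error and recalculate. Any asymmetry that changes direction will be reported as unresolved.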